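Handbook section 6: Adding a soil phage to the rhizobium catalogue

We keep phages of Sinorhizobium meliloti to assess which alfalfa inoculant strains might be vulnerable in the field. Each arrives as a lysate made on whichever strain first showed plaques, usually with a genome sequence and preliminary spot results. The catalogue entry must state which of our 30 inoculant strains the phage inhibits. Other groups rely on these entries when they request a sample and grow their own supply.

1. **Plaque-purify the phage and amplify it on at least two permissive strains.** This matters most, because the producing strain helps determine the range. A phage inhibiting three of our strains could inhibit about twenty after growth elsewhere. Use two producers even if their annotated restriction-modification systems match, since gene lists do not show activity.

2. **Give each phage and producer pair its own entry.** Identical genomes and CsCl purification do not make two lysates interchangeable.

3. **Spot all stocks side by side, at equal titre, in triplicate.** This keeps dose and day from explaining a difference. Score zones as clear, turbid or absent.

4. **Calculate Dice similarity, 2c/(a+b).** Here a and b count the strains each stock inhibits, and c counts those shared. Equal totals can conceal different targets. Credit differences to phage genes only between stocks with a common producer.

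5. **Advise recipients who will use another producer.** Estimate their shift from other phages grown on the same two strains, as one may generally give broader stocks. Otherwise, quote an interval covering severalfold change. The evidence for such magnitudes is limited and comes from other bacteria, so there is no fixed multiplier. Expect little change where resistant strains lack the receptor.

6. **Gradient-purify, retest and sequence stocks that disagree.** This checks for soluble inhibitors, mutations and prophages picked up from the producer.

7. **Plate dilutions on the disputed strains.** A strong spot can clear without phage replication. Report efficiency of plating, the titre on the test strain divided by that on a common reference strain.

8. **Passage each stock through the other producer.** If the range follows the latest producer, the effect is reversible and non-genetic. Methylation that protects against restriction is the suspected cause, but compare modifications in native phage DNA before entering it as the explanation.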